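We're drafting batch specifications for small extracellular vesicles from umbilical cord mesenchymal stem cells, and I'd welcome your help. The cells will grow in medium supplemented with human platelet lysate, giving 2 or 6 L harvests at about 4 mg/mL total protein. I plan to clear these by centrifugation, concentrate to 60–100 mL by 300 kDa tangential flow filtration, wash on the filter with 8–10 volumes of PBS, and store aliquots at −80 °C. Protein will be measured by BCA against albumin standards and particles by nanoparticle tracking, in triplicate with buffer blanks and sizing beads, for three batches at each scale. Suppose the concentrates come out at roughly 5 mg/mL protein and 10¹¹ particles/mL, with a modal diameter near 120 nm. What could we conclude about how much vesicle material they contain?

At face value, each batch contains 300–500 mg of protein and 6 × 10¹² to 10¹³ particles of about the right size, which looks like a large vesicle yield.

However, those two measurements cannot both describe vesicles. A 120 nm vesicle weighs roughly one femtogram, including its water, so 10¹¹ per mL amounts to about 0.1 mg/mL, only part of it protein. Even allowing for larger particles and undercounting, vesicles would explain at most a few percent of your 5 mg/mL. Your harvest starts with 8–24 g of protein, mostly from the supplement, and retaining just a few percent as large complexes, aggregates and residual plasma protein would account for the BCA result.

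The particle count is not specific either. Platelet lysate contains vesicles and lipoproteins that survive clearing, are retained at 300 kDa and are counted alongside MSC vesicles. Buffer blanks will not reveal them.

You could therefore conclude that the concentrates contain about 2 × 10⁷ particles per μg of overwhelmingly non-vesicular protein, with an unknown MSC vesicle content. Use both measurements as process-consistency specifications only. To specify vesicle content, process unconditioned complete medium identically, separate soluble protein by size exclusion, and compare vesicle-associated MSC markers such as CD73 with platelet CD41 and apolipoprotein B.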